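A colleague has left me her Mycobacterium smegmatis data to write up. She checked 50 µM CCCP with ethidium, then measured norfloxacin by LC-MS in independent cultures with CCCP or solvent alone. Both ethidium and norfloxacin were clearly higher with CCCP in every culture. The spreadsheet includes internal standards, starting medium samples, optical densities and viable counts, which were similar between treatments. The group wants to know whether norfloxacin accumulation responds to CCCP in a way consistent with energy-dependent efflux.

Norfloxacin itself rose with CCCP, and that decides how I handle these data. Trouble arises when ethidium responds, the drug stays flat, and someone uses that null to dismiss proton-driven pumps. In that case I would need transporter knockdowns, live and fixed cells, and complementation to look for efflux that CCCP had missed. Here there is no null to explain, so the ordinary comparison answers the group's question.

1. I will check that the peaks fall within the instrument's linear range and that paired samples had the same incubation time and washes.
2. I will divide each pellet and starting medium signal by its internal standard signal.
3. From those corrected values, I will calculate A = pellet signal / (initial medium signal × optical density). This accounts for differences in drug supplied and cell quantity.
4. For each independent culture, I will divide A with CCCP by A with solvent. Repeat injections get averaged first, since they are not biological replicates.
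5. I will plot every ratio and calculate the mean and confidence interval on the log scale, then convert back to a fold change.
6. I will show the ethidium response as the positive control and include the viable counts, which argue against widespread killing as the explanation.

Provided the increase holds after normalization, I will write that CCCP raises norfloxacin accumulation under these conditions, consistent with energy-dependent efflux. I will state the dose, cell density and exposure time so that someone else can repeat the measurement.

That wording goes as far as the experiment allows. Collapsing the proton gradient can also lower ATP and alter how a drug partitions, so I will not name a transporter family or claim direct transport. The group has asked for neither. I can finish the analysis from the existing spreadsheet without building any strains.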